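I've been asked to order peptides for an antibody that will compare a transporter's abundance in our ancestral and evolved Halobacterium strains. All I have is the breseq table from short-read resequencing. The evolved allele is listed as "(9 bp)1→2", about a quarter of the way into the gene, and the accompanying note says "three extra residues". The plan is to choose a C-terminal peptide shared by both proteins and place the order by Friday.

Before choosing a peptide, I need to know whether that C-terminus is still made. Nine bases fits the target duplication of this organism's active insertion sequences, and breseq can print the duplication alone when an entire element lies between the copies. I'll treat the gene as probably interrupted and hold the order.

Length isn't proof, so I'll check whether reads from both flanks enter element ends, then amplify across the site beside the ancestor, allowing a long extension. An extra kilobase or so would undermine the antibody plan. Reads spanning two adjacent copies and both flanks would let it proceed.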